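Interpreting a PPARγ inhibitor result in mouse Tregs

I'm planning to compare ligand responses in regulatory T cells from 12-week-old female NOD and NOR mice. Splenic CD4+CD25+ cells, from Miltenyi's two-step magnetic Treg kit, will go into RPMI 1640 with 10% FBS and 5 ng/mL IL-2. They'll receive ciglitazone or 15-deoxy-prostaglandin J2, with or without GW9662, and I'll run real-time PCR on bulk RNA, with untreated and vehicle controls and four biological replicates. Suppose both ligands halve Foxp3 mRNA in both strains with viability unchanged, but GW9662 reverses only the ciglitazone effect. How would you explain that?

Let's begin with what the PCR sees, which is Foxp3 message relative to reference RNA from every cell in the well. It can fall because Tregs express less or because they supply less of the RNA.

Could the magnetic preparation mislead us? It will carry some activated conventional T cells and other splenocytes, but two-step selection typically gives roughly 85 to 90% Tregs, and mouse conventional cells contribute very little Foxp3. To halve the signal by dilution, contaminants would have to rise from about a tenth of the RNA to more than half. With IL-2 alone, no receptor stimulation and unchanged viability, that is implausible. A Foxp3 stain would confirm it easily.

Next, could GW9662 simply have failed? It reverses ciglitazone in the same cells, so it is reaching a target and working. It also binds PPARγ covalently, making it hard for the prostaglandin to outcompete after pretreatment. Assuming GW9662 alone does not raise Foxp3, that reversal is good evidence of receptor involvement.

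Now imagine PPARγ were absent. We would expect the ciglitazone response to disappear, but 15-deoxy-prostaglandin J2 would remain a reactive electrophile. It modifies cysteines in proteins such as IKK and Keap1 and can dampen JAK–STAT signalling, all without necessarily killing cells. Since these Tregs rely on IL-2 and STAT5 to sustain Foxp3, a fall that resists GW9662 is just what we might see.

Our best explanation is therefore that ciglitazone lowers Foxp3 through PPARγ, while the prostaglandin lowers it mainly through a PPARγ-independent route, with no evident difference between NOD and NOR. Equal halving does not require a shared mechanism. To test this, we could use CAY10410, an analogue that retains PPARγ agonism but lacks the reactive ring double bond, and measure phospho-STAT5. Any Foxp3 reduction by the analogue should be reversible with GW9662.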